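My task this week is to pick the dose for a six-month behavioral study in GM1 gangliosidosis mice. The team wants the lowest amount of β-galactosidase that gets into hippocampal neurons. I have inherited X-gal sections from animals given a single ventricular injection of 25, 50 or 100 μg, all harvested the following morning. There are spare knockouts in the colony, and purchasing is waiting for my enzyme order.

I need brains collected at least 48 hours after injection before I rank these doses. Neuronal staining lags well behind the enzyme's spread through the brain, so next-morning sections will mostly show vessels and could make an adequate dose look useless. I would then order far too much. I will repeat the series at 48 hours, scoring neurons separately against normal and untreated knockout controls. The timing is poorly mapped, especially at lower doses, so I will include a four-day group before ruling any dose out.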